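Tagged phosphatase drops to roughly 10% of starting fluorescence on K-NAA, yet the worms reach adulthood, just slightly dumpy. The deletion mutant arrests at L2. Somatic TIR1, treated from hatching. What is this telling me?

Most likely you have made a hypomorph. Phosphatases are catalytic, so 10% of the normal amount can be enough to get through L2, while body shape is more sensitive to dose. The remaining signal may be spread evenly, or concentrated in a tissue where your TIR1 works poorly.

The choice of auxin may also matter. A degron strain can arrest on IAA yet reach adulthood on K-NAA, even when K-NAA appears to deplete the protein well. The reason is unknown and neither is consistently better, so compare them on the phenotype itself.

The next possibility is timing. Your animals go through embryogenesis with a full supply of protein and take time to lose it after hatching, whereas deletion homozygotes have only what their mother provided. Less likely, the arrest comes from a linked mutation or an effect of the deletion on a neighboring gene, which is worth considering if it has never been rescued.

I would first run K-NAA and IAA side by side, at both 1 and 4 mM. Put L4 parents on each and leave their progeny on it, alongside your usual treatment from hatching. Include solvent controls, with ethanol matched to each IAA dose, and the TIR1-only strain on both auxins to confirm that any dumpiness or arrest comes from depletion. Seed all plates with equal amounts of concentrated OP50, since 4 mM IAA can thin the lawn. Image during L1 and L2, subtracting background from untagged worms, since a measurement in adults could hide slow early loss. Arrest only on IAA points to the choice of auxin, arrest at the higher dose points to residual protein, arrest only with parental treatment points to timing, and a few persistently bright cells point to the driver. A negative result won't exclude an embryonic role, because the eggshell limits uptake and somatic TIR1 spares the maternal germline. Testing that properly needs germline TIR1 as well.

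Meanwhile, cross the degron allele over the deletion, keeping TIR1 homozygous. This roughly halves the protein supply, so larval arrest on K-NAA would be good evidence that the remainder was sustaining growth, and would give you a stronger conditional strain.

If they still reach adulthood, add RNAi against the phosphatase or try a stronger TIR1 line. Should the signal become undetectable without arrest on either auxin, test the deletion by rescue or make a clean CRISPR null. Keep your present conditions too, as they let you study later functions that the arrest hides.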